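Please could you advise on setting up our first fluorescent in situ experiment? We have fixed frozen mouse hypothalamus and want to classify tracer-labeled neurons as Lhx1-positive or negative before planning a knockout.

I would use RNAscope Multiplex Fluorescent v2 with a mouse Lhx1 probe, since its countable dots suit classifying single cells. HCR is cheaper for large series and better for thick sections.

1. Cut 14 to 20 µm sections onto Superfrost Plus slides under RNase-free conditions and store at −80°C.
2. Pilot on spare injected tissue with Lhx1, Ppib as the positive control and dapB as the negative. Include the suprachiasmatic nucleus, which expresses Lhx1 strongly.
3. Follow the fixed frozen protocol, typically baking for 30 minutes at 60°C, postfixing, dehydrating, blocking peroxidase, retrieving for 5 minutes and applying Protease III for 30 minutes at 40°C.
4. Hybridize for two hours at 40°C, amplify, and develop in far red if your tracer allows, to limit autofluorescence. Counterstain with DAPI.
5. Take confocal stacks at 40x and count dots within traced somata. Set the cutoff against dapB beforehand, often at three to five dots, and score at least three mice.
6. Keep each cell's count and position, and call a population low rather than negative if it falls below the cutoff but consistently exceeds dapB. Even a little transcription factor can shape a cell, so plan to examine these neurons in the knockout too.

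The main risk is losing the tracer during pretreatment, so photograph it first. Fluorescent proteins and CTB often need immunostaining after the in situ. If that staining is weak, shorten the protease step.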